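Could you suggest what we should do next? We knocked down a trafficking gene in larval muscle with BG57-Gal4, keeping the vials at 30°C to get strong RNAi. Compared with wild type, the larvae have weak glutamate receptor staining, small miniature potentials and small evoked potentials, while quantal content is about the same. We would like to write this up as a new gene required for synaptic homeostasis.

Your larvae combine depleted receptors with 30°C rearing, which can abolish compensation without any homeostasis gene being involved. Repeat at 25°C, confirm that knockdown persists, and show that a comparable receptor impairment is compensated there.

Also rear heterozygous driver larvae with a neutral hairpin alongside. Drivers alone can shrink miniatures and raise release, so wild type is the wrong baseline. Evidence is limited, so measure that offset yourself. Express quantal size and content relative to this control as m and q. With m reduced, q ≈ 1/m means full compensation, and q ≤ 1 means no additional compensation.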